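Molecules often underperform when an assay strips away their usual surroundings. In one variant of the blood protein alpha-1-antitrypsin, a fucose sugar favours binding to elastase. Trimming the sugar chain's tips to simplify mass spectra erases that advantage, probably because the fucose works by positioning those tips.

Likewise, antibodies prompt white cells to engulf live malaria parasites at doses too low to work on beads carrying the parasite's coat protein, possibly because the real coat is denser and more repetitive. Both simplified assays keep the component of interest, yet understate it.

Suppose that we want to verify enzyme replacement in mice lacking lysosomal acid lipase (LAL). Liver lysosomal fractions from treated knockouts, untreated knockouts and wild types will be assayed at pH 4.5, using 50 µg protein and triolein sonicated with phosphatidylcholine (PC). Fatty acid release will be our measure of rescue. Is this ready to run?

A one-ingredient coating replaces the enzyme's natural working surface, and any activity that needs the omitted ingredients will be undercounted. The droplet, like the bead, presents the right target in the wrong setting. What is missing, as the sugar tips were, is negatively charged phospholipid, which LAL is known to need. Other liver acid lipases manage without it, so untreated knockouts can match wild types, and successful replacement could look useless. Reserve PC alone for those other lipases, and amend the plan.

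1. Emulsify 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate.
2. Pilot this beside PC alone. The gap between wild types and untreated knockouts should widen.
3. Assay every group with vehicle and with the LAL inhibitor Lalistat 2 at 20 µM, and judge rescue by the difference between those rates.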